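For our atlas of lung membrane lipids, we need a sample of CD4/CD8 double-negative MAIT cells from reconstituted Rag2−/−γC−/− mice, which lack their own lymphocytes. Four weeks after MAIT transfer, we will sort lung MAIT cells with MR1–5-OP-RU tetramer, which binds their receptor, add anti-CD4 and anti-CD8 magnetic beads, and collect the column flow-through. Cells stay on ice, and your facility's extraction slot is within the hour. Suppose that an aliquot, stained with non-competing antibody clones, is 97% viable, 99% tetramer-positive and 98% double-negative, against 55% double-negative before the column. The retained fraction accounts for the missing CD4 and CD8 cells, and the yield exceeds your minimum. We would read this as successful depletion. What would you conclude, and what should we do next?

A rise from 55% to 98% double-negative cells can be checked by simple bookkeeping. Of every 100 starting cells, 45 carried CD4 or CD8. If the 55 double-negative cells passed through, only about one positive cell accompanied them, implying roughly 97% removal. That leaves little room for exhausted beads or an overloaded column.

False negativity is the main alternative. Bead antibodies could hide CD4 and CD8 from the stain, but the staining clones do not compete. Tetramer binding could trigger coreceptor internalisation, but trafficking is very slow on ice. More decisively, either process would leave the supposedly removed cells in the flow-through, whereas they have been accounted for in the retained fraction.

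Host cells could also appear double-negative, since these mice still have myeloid and stromal cells. However, the sample is 99% tetramer-positive after sorting. Large contaminants contribute disproportionately to lipid, so 1% of cells with five times the membrane would supply about 5% of it, but this is an ordinary limit of sorted material, and nothing here suggests such enrichment. The 3% dead cells are similarly a minor contribution.

The remaining question is whether isolation has changed the lipids. The tetramer carries a known agonist, and receptor signalling can alter minor signalling lipids within minutes in warm cells. Bulk membrane remodelling takes hours at body temperature, however, and cooling to ice temperature typically slows enzymes tenfold or more. Less than an hour of waiting therefore corresponds to a few warm minutes at most, too little to make substantial remodelling likely. The depletion beads and the cells they bind largely remain on the column, so appreciable carryover is also unlikely.

The evidence supports successful depletion with high confidence. The flow-through is a viable, highly enriched population of double-negative lung MAIT cells from reconstituted mice, in sufficient quantity for the atlas, and further purification would only cost cells and time. The sample should go to lipid extraction in the booked slot as planned.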